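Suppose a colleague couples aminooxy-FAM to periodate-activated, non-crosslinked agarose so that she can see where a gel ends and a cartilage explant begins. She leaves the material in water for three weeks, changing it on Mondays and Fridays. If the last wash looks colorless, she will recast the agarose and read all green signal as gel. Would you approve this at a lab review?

First bleach spots in the recast gel under culture medium and watch for returning fluorescence. They should stay dark while spots in a gel spiked with free dye recover. Unbound FAM can survive weeks of occasional water changes, even when the wash looks clean, so green signal could spread beyond the gel.

If her spots recover, she should dissolve the agarose in DMSO, precipitate it with acetone, soak it overnight in acetone, then rinse, dry and retest. Approve the batch once it passes, whichever wash got it there.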